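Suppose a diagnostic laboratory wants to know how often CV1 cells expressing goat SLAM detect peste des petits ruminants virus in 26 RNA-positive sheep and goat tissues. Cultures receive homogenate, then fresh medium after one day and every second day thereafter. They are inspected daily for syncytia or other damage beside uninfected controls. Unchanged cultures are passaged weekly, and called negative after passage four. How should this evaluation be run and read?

We will run the evaluation as planned, scoring a tissue positive when its culture develops characteristic damage while the uninfected controls remain healthy, and negative if it is unchanged after passage four. We will confirm the identity of isolates by RT-PCR and report the proportion positive out of 26, with a confidence interval and the day and passage of first detection.

We can reasonably rely on appearance in these cells. To be missed, a productive infection would have to remain invisible for about a month. Yet the viral glycoproteins that mediate entry through SLAM also fuse infected cells with their SLAM-bearing neighbours, so spreading virus produces syncytia. A small focus overlooked in the first week has several further passages in which to expand under daily inspection. Silent growth is therefore unlikely to alter our count.

We will read the result as the isolation rate from RNA-positive tissues. Because RNA outlasts infectivity, a negative culture means that no virus was recovered and does not contradict the original diagnosis.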